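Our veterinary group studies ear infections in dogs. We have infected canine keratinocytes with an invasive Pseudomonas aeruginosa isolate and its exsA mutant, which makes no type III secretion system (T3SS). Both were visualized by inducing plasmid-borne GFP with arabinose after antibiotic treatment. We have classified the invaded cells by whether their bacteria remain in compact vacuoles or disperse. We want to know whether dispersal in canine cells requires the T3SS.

Replace the parent's inducible plasmid with a T3SS-promoter GFP reporter, and keep arabinose induction for the mutant alone. The reason follows from what you count:

F = living cells with visible cytoplasmic spread ÷ living cells with visible intracellular bacteria.

The numerator depends on secretion. Arabinose can reduce secretion in bacteria carrying inducible GFP, pulling the parent's F down. A null mutant remains vacuolar either way, so its F barely moves. Shared induction can therefore make the T3SS seem less important than it is. A T3SS reporter avoids induction and marks cytoplasmic bacteria, but it needs ExsA, so the mutant cannot use it.

The denominator depends on visibility. Cells holding only T3SS-off bacteria drop out under the reporter, pushing F up. Its value thus describes T3SS-expressing bacteria.

These two biases determine the procedure.

1. Measure the parent's F with each label. Evidence is limited to one background and construct, and supplies no correction factor for your isolate.
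2. Grow the parent with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and run precipitated supernatant proteins on a gel, normalized to culture density. A shared label is defensible only if secretion and spread both hold up. Normal viable counts or host death cannot establish that.
3. For the main comparison, infect at a multiplicity of 10. After 3 hours, switch to medium with 200 µg/mL amikacin and propidium iodide.
4. Between 3.5 and 3.75 hours, dilute 10% L-arabinose tenfold into the mutant's wells.
5. Image every hour from 4 to 20 hours and calculate F from dye-excluding cells. Do not compare brightness, since the promoters differ.
6. To include the bacteria that the reporter misses, perform inside/outside antibody staining on parallel fixed wells.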